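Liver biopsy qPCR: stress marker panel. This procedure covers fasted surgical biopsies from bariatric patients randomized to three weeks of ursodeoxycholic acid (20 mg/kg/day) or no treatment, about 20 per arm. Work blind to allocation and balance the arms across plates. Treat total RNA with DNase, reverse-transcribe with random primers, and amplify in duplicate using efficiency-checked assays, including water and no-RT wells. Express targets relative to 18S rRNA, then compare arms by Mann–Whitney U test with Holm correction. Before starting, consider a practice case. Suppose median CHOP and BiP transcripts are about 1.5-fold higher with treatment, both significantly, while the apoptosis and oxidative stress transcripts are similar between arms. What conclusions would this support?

Reading CHOP and BiP as stress markers was established largely in uniform, rapidly harvested cultured cells. It relies on comparable cell composition, little handling stress and a stable reference RNA. Bariatric liver biopsies contain mixed cell types, vary in fat content and experience surgical stress. However, both randomized arms are fasted and sampled surgically, so these features should mainly add scatter. Three weeks of treatment is also unlikely to shift cell composition enough to raise both markers by half.

The drug could conceivably lower 18S itself. Producing a 1.5-fold increase would require a fall of about a third, which is unlikely for such a major component of total RNA. It would also inflate every target, whereas the apoptosis and oxidative stress transcripts are unchanged. Similar raw 18S Cq values at equal input would confirm this.

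The result supports the conclusion that ursodeoxycholic acid modestly increases hepatic CHOP and BiP transcripts, consistent with mild activation of the endoplasmic reticulum stress response, without a detectable change in the apoptosis or oxidative stress transcripts measured. It does not establish whether that response is adaptive or harmful, and unchanged transcripts do not exclude apoptosis, which is largely controlled at the protein level.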